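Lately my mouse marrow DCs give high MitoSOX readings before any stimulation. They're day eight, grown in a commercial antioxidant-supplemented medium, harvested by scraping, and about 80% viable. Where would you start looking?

I'd start with the scraping. At 80% viability you have plenty of injured cells, and oxidised MitoSOX becomes very bright when it binds their nuclear DNA. Harvest sister wells by scraping and by gentle pipetting, using cold PBS with 2 mM EDTA if needed, then compare live CD11c-positive singlets. If the signal falls, you have your fix. Imaging an undisturbed well also helps, since staining should be mitochondrial.

If gently handled cells are still bright, I'd check these in order:

- You may be overloading the dye. The often-used 5 µM can disturb mitochondria and spill into the nucleus, so try 0.5 to 1 µM for 15 to 20 minutes at 37°C, then wash and read promptly.
- The culture may be ageing or macrophage-rich, particularly with GM-CSF, and scraping collects those adherent cells. Compare days six and eight, checking MHC II, CD86 and unstained autofluorescence.
- The medium may contribute. Antioxidants don't guarantee low mitochondrial superoxide, and adapted cells could rebound when moved into plain buffer. Stain with and without the supplement, and grow some of the same marrow in ordinary RPMI with 10% serum and your usual cytokine.

Include about 5 µM antimycin A as a positive control. If it gives a large increase and your live cells respond normally to stimulation, the baseline may simply reflect your detector settings.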